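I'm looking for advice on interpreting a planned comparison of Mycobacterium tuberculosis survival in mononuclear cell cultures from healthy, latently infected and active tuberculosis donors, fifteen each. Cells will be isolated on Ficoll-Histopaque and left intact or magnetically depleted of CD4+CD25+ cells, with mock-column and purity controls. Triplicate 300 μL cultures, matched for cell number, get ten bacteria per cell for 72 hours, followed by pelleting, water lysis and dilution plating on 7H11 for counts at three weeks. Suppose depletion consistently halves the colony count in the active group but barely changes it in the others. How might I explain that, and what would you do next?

The CD4+CD25+ fraction is rich in regulatory T cells, which can restrain effector T cells and macrophage activation. Greater numbers or potency in active disease would explain why removing them helps only that group.

Could losing neutrophils, red cells and plasma on Ficoll produce this? It may change absolute killing relative to blood, but each donor's intact and depleted cultures share that loss, so it cannot account for the difference between them. Your mock columns cover handling, and removing a small subset enriches the remaining cells too little to readily explain a halving.

CD25 also marks activated effectors, so I would phenotype the removed cells for FOXP3 and CD127. Then add sorted autologous CD25-high, CD127-low cells back at graded ratios, using CD4+CD25− cells as the control. Measure interferon-gamma, and test IL-10 and TGF-beta blockade.

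My leading explanation is that regulatory T cells suppress bacterial control in active tuberculosis. The add-back is the experiment to do next, and it should return colony counts towards the undepleted level.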